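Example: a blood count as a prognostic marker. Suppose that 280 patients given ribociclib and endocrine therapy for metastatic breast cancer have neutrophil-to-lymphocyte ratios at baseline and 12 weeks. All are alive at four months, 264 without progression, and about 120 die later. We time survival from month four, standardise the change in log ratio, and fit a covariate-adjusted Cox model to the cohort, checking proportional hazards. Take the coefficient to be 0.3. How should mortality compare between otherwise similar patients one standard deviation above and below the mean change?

Your two patients are two standard deviations apart, so the model puts their log hazards 0.6 apart. Before interpreting that, it is worth asking whether you could get the same coefficient if NLR change carried no information in patients whose disease was still controlled.

The obvious source would be the 16 who had already progressed, since advancing cancer can raise neutrophils, lower lymphocytes and hasten death. They are under 6% of the cohort, however, and can supply at most about 13% of the deaths. As a rough calculation, a coefficient of 0.3 over 120 deaths requires those dying to exceed their risk sets by about 36 standard deviations in total. If all 16 died early and averaged one standard deviation above the mean, they would supply less than half of that. Explaining everything would take an average shift of around two standard deviations with very early deaths, which is unlikely. They may inflate the estimate somewhat, and refitting in the 264 would show by how much.

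The ratio also responds to ribociclib's suppression of neutrophils, dose interruptions, infection and steroids. Where these are unrelated to survival, they add noise and tend to pull the coefficient towards zero. Where they reflect frailty or disease burden, they are part of why the marker predicts death, which limits a causal claim but leaves a prognostic one intact. Both counts precede your landmark, so no survival time is being credited before the marker is known.

Provided proportional hazards holds and the trend is reasonably linear, the patient one standard deviation above the mean has exp(0.6), or about 1.8 times, the death rate of the patient one below, from month four onward. With 120 deaths, a rough 95% interval is 1.3 to 2.6. That is about 82% higher hazard at any given time, and the ratio of cumulative death probabilities will be smaller.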